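A pull-down is meant to show whether two proteins stick together. But a fragment of the protein Alix grips its partner, Gag, at two places, so a mutation can break one grip and still pass the test.

Similarly, an assay of DNA synthesis in non-replicating HIV particles can understate their need for a stabilising molecule when they are opened too gently, possibly because leftover membrane supports the core. In both, success may conceal a missing support.

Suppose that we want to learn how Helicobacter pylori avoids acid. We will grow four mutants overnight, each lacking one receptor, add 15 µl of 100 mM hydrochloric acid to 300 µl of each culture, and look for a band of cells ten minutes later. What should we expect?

Again, one support is removed and only overall success is scored. Two receptors can cover for each other like the two grips, so expect real sensors to be overlooked.

There is also a twist that neither example predicts. A mutant may lose its band yet remain fully able to flee acid, probably because this dose sours the whole culture and tests behaviour under different conditions. Restoring the gene or adding salt instead won't reveal that.

To identify the sensors, let acid seep from a microscopic needle, at roughly 0.4 picolitres a minute, so that overall pH stays constant. Film the first thirty seconds, comparing normal cells with single and double mutants. Expect escape to vanish only when both overlapping sensors are gone.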